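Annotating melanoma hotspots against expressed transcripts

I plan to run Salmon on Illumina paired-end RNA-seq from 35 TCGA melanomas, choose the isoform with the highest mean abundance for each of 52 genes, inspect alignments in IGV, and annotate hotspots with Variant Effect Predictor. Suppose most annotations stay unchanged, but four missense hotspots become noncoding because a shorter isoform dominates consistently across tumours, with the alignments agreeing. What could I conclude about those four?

I picture a full-length transcript in a freshly excised tumour. It waits before freezing, perhaps gets nicked, and is later captured by its poly(A) tail. Anything upstream of a break is lost. It could therefore reach the sequencer looking like a shorter isoform, and both Salmon and IGV would show that loss because they use the same reads. A GC-rich first exon could also amplify poorly.

Would that be enough here? The long form would have to lose most of its distinguishing reads across 35 tumours. Degradation usually produces a gradual slope that varies with sample quality and affects long transcripts broadly. A real shorter isoform gives a reproducible boundary or its own splice junctions. GC dropout is more reproducible, but usually thins coverage without creating a coherent alternative exon structure. With consistent dominance, supporting alignments and most genes unchanged, artefact seems the less likely explanation.

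I also consider the cell that made the RNA. Bulk tumours include stroma and immune cells, but these would struggle to dominate consistently across tumours of varying purity. I would still check that the mutation carriers show the same pattern.

I would conclude that these four hotspots are noncoding relative to the predominant melanoma transcript, and that their missense labels probably misdescribe them. I would report the transcript identifiers and any residual expression of the coding isoform. This does not establish whether they are passengers or drivers: they could alter promoters, splicing or untranslated regions, which needs functional testing.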